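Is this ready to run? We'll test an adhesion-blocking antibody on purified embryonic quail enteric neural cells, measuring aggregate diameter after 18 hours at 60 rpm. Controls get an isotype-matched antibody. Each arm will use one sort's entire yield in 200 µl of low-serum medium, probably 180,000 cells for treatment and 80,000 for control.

Nonspecific antibody effects are the usual objection, and your isotype control covers them. However, you have unequal amounts of material in equal volumes. Where clusters compete for material and then barely merge, the richer mixture can seed many more and leave each smaller.

That is a possible, unconfirmed reason why these cells respond to density. Your treatment would start at 0.9 million cells/ml and your control at 0.4 million, so even an inactive antibody could appear to block adhesion.

Change the loading first. Despite their self-limiting growth, these aggregates hold a similar diameter only over about 0.17 to 0.5 million cells/ml. Denser cultures give smaller ones, probably in numbers out of proportion to the extra cells. Pool the sorts, let the cells recover, count them, and put 60,000 into every 200 µl well. That gives 0.3 million cells/ml in both arms, and the surplus can fill more wells.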